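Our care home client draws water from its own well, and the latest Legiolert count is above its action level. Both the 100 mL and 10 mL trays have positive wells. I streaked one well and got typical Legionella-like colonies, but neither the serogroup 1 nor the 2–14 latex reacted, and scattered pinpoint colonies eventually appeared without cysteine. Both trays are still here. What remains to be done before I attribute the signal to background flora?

You need a species identification. L. pneumophila itself can combine weak cysteine-free growth with negative latex, so dismissing this isolate could hide a real exceedance. Tell the client that the result is presumptive L. pneumophila, and proceed as follows.

1. Spin 1 mL of positive well fluid at 13,000 × g for two minutes. Resuspend the pellet in 200 µL of water and heat it at 95°C for ten minutes.
2. Use 1 µL in a 10 µL mip qPCR, with controls.
3. Because the action level is exceeded, seek agreement from duplicate MALDI-MS on a colony. At least one score must be above 2.00, and an unidentified spectrum is inconclusive.
4. Report confirmation if either identifies L. pneumophila, listing the atypical findings. A mip-positive, srkA-negative result means non-serogroup 1.
5. If that well fails, test others from both trays, since competitors may interfere at the larger volume. Declare a false positive only if those also fail, ideally with a cross-reacting organism identified.

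Another cysteine-free passage would only cost days, as the growth can persist. How common such strains are remains unknown, so let the identification decide.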